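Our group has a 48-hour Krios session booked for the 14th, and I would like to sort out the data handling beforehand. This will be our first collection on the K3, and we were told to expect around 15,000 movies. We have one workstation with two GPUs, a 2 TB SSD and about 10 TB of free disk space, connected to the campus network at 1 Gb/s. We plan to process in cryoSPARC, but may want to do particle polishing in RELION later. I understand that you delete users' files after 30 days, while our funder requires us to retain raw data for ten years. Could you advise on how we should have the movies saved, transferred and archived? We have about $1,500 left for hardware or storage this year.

Have the movies saved as LZW-compressed TIFF without gain normalization, at about 40 to 50 frames. Expect roughly 3 to 4 TB at physical pixel size, which I recommend, since super-resolution could nearly fill your disk.

1. Before the session, buy two 16 to 20 TB hard drives (roughly $700 to $900 together), one for working space and one for an offline copy. Test your transfer speed too.
2. Transfer during collection using Globus or rsync. At 1 Gb/s, 4 TB takes about 10 to 12 hours. Include the gain reference, defect file and metadata, and verify checksums well before the 30 days are up.
3. Keep movies on hard disk and reserve the SSD for the particle cache. Allow another 3 to 5 TB for processing.
4. For polishing, run RELION's own motion correction and import those micrographs into cryoSPARC, which makes returning particles easier. You can also rerun it later from the movies.
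5. Put the remaining money toward your institution's archive, since a shelved drive is not dependable for ten years. Failing that, Glacier Deep Archive costs about $12 per TB per year, plus retrieval fees. Deposit in EMPIAR at publication, which is free and may satisfy your funder.

Process the first hundred movies during the session to confirm the gain orientation, and archive that setting with the pixel size and dose.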